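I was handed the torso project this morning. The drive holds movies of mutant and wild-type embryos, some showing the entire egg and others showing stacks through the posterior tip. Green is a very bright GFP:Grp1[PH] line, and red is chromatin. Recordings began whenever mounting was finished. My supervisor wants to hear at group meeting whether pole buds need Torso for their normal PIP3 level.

My first impulse is to divide pole by trunk, but that could give me the wrong sign. With this much sensor, mutant poles can stay bright and the patch can grow. Perhaps it settles on other phosphoinositides when PIP3 runs short, though I can't claim that as established.

So I need the tip stacks, with every bud and nucleus segmented. I'll take cytoplasm from the eroded bud without its nucleus, and membrane from the shell between dilation and erosion, keeping pixels over 105% of the perinuclear mean. Dividing raw membrane mean by cytoplasmic mean, then averaging buds, gives me one trace per embryo.

Frame numbers mean nothing across these recordings. I'll find cycle 10 metaphase in red and plot back 300 seconds. GCL already clears much of the Torso from normal buds, so overlapping early traces wouldn't surprise me. I'm committing now to a Mann–Whitney test at metaphase.

I should also shift the threshold and request membrane-marker movies. The approach has slender support, so I'd like a dimmer line for confirmation.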